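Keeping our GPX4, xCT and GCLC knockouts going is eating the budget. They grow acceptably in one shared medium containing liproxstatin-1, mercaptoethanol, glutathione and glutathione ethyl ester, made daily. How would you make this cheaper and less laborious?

I would give each line only the rescue it needs, added to one ordinary base medium. The ethyl ester is probably your biggest expense, and the two glutathione supplements are the main reason for daily preparation.

1. Keep the GPX4 knockouts in liproxstatin-1 alone. Start at 1 µM and titrate down, as 200 to 500 nM is often enough. Glutathione cannot replace the missing enzyme. Alpha-tocopherol at 10 to 100 µM is a cheaper alternative, but is harder to wash out before experiments.

2. Give the xCT knockouts 50 µM mercaptoethanol alone, which lets them obtain cysteine without xCT. Add it at feeding. N-acetylcysteine at 1 mM is a good substitute.

3. Try the GCLC knockouts in fresh 3 mM plain reduced glutathione plus 100 µM mercaptoethanol. The ester may not refill their glutathione, and pancreatic GCLC knockouts can die mainly by apoptosis, which liproxstatin-1 won't stop. This may not hold for your line, so also test liproxstatin-1 alone and added to that pair. If yours need the ester, find the lowest effective dose and use it only for them. Expect the cells to stay glutathione depleted, which could affect your experiments.

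4. Replace daily weighing with frozen aliquots. Keep liproxstatin-1 as a 1,000-fold DMSO stock, and glutathione as a neutralised, filtered 100 mM stock in full, single-use tubes at -80°C, checking it against fresh. Try feeding Monday, Wednesday and Friday, although the GCLC line may need more frequent changes.

5. Freeze any line you won't use in the next month, which may save more than anything else.

Before switching, bank all three and compare old and new media in a 12-well plate for three passages, since carried-over protection can hide a failure for days. Include your sparsest routine seeding density and an unsupplemented well to confirm that each line still depends on rescue. For the GCLC line, also count colonies at days 10 and 17, because glutathione alone can support short-term growth yet fail at cloning.

Keep the supplements present during splitting and thawing, when the cells are most vulnerable, and stick to one serum lot because vitamin E and selenium vary. For experiments, give parental controls the same medium as the knockout being compared.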